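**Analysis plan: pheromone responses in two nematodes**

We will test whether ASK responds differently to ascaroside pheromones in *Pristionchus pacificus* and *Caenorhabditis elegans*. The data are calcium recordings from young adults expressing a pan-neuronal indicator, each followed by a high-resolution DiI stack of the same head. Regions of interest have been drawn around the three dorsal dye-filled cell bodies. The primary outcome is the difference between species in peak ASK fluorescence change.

Cells will be identified before traces are compared, because the matching rows contain different neurons. From the front, they are ASK, ADL, ASI in *C. elegans*, but probably ADF, ASK, ADL in *P. pacificus*. We will locate ADL by its axon, which bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Its anterior neighbor will count as putative ASK. In *P. pacificus*, two cilia on a bulbous base will support excluding the foremost cell as ADF. Sides without a traceable ADL will be omitted.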